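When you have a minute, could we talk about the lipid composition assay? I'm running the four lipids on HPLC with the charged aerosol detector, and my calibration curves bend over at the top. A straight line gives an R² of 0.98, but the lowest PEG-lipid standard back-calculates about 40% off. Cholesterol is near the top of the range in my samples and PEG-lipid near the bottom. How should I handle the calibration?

That bend is normal for charged aerosol detection, so I'd fit log area against log concentration separately for each lipid. An unweighted straight line lets the top standards dominate, hiding large errors at the bottom. If curvature remains, try a quadratic with 1/x² weighting.

Use six to eight levels bracketing each lipid's sample concentration. Judge the fit by back-calculation and independent check standards, aiming for within 10%, or 15% at the bottom.

If cholesterol really plateaus or PEG-lipid has signal-to-noise below 10, run two dilutions with matching standards. PEG-lipid's broad peak also needs consistent integration limits.

If your detector has a power function setting, trying 1.1 to 1.4 may straighten the response, though it can suppress small peaks. Refit your existing data first, as that may be enough.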